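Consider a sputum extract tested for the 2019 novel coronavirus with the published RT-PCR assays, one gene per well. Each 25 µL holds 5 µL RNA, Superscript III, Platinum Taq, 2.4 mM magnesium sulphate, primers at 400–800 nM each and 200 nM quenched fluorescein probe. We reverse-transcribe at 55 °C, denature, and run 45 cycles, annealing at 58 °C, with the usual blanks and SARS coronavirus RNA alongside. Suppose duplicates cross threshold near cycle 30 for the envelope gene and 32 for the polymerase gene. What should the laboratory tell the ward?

Let's start with what these assays were built for, which is RNA extracted from respiratory specimens, including sputum. They rely on extraction removing mucus and inhibitors, and on the remaining human and microbial nucleic acid lacking the target sequences. Our extract fits that description. Residual inhibition would delay or erase a signal, so it would not explain two positives.

Could the primers and probes be reacting with each other over 45 cycles? Primer dimers can form, but a quenched probe stays dark unless it is bound or cleaved. We would need two different oligonucleotide sets to do that, in duplicate, as early as cycles 30 and 32. The blanks contain the same oligonucleotides and should then light up too, so flat blanks dispose of this worry.

Could we have carried over the SARS control? It would have to reach the extract or all four wells while sparing the blanks, which is unlikely. The assays do recognise SARS-related viruses broadly unless the discriminating polymerase probe is used, but the original SARS virus is not circulating, and common-cold coronaviruses do not react. The two-cycle gap is unremarkable, since the polymerase assay commonly runs later.

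Provided the curves are sigmoidal and the controls behave, we should phone the ward now and report that 2019 novel coronavirus RNA has been detected, with both genes positive. They should isolate and manage the patient as a case and notify public health. The cycle numbers alone do not establish severity or infectiousness.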